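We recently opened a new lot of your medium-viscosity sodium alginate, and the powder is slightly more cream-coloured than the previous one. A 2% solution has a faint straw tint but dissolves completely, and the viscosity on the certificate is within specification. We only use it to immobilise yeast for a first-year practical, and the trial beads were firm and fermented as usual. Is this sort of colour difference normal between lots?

Yes, that's normal. Sodium alginate comes from brown seaweed, and traces of natural pigment vary with the harvest, so lots range from off-white to pale tan and can give straw-coloured solutions.

Your lot dissolves completely, meets its viscosity specification and makes firm beads that ferment as usual, so go ahead and use it at 2% with no change to the practical. Keep the tub tightly closed somewhere cool and dry. If you prepare the class solution ahead, making it the day before and refrigerating it lets the lumps hydrate and the bubbles clear. Just bring it to room temperature before adding the yeast.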